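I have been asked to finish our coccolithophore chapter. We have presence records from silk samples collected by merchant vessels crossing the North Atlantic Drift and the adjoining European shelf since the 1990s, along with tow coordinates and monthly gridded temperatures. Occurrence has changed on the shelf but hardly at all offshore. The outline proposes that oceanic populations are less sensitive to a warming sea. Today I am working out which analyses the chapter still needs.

The outline assumes that both sets of samples experienced warming. Offshore, that could be wrong even in sign. Sampling bias there can equal or outweigh the regional trend after latitude and month are accounted for, while shelf tows are more likely to follow their province. My insensitive populations might simply have been collected in water that got no warmer.

The likely mechanism is a spatial gradient multiplied by movement of the routes. A shift into water just 0.5°C colder over thirty years would subtract about 0.017°C annually, which is comparable to long-term warming.

I will treat each province separately.

1. I will extract the visited cells and months from our temperature product, using the bins and weights of the occurrence analysis, and then extract all cells and months. If large areas are icebound or far from any tow, I will shrink both the province and the claim.

2. I will run an identical regression on the two extracts: temperature = month effect + a × centered latitude + b × year + error.

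3. I will put the two year slopes and their intervals side by side. This is the comparison the chapter depends on. Monthly means get their own comparison, since consistently cold samples can have the right trend and a convincing seasonal cycle can hide the wrong one.

4. If the slopes part company, I will separate each sampled temperature into its cell's fixed long-term mean for that month and the remaining anomaly, and refit both. Any trend in those means is due to sampling, while the anomalies estimate local warming. I will also graph longitude through time, even if occurrence is unrelated to it, and rerun on cells visited throughout.

5. If a gap persists, I will restrict the findings to the towed waters and withhold the sensitivity claim. The ships may have begun crossing different communities.

The shelf and offshore contrast rests on limited evidence, and step 4 is only a suggested diagnostic, so the shelf gets the full check too.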